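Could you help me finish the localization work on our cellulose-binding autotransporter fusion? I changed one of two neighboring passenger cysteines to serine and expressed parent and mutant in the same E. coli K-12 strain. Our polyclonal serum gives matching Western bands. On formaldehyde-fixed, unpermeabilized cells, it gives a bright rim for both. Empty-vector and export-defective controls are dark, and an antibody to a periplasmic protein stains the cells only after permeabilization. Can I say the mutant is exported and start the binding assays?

Yes, you can report it as exported. Substitutions like yours cause trouble when the Western is normal and the cells are dark, because an altered fold may hide the serum's epitopes on a passenger that reached the surface. Your mutant has a bright rim, so the serum plainly recognizes it. Your controls show that the signal is specific and that antibodies are not entering the periplasm. I would proceed as follows.

1. Repeat the staining with independent cultures, keeping induction, fixation and exposure settings the same for parent and mutant.
2. Prepare a figure showing both beside the negative controls, the periplasmic control and the Western.
3. State that the mutant passenger is detected on the surface of intact cells. Avoid claiming identical export efficiency from images alone.
4. Start the cellulose-binding assays with equal cell numbers, including parent and empty-vector cells. These will tell you whether the exported protein still works.

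You have no need for protease shaving or a newly tagged construct, since the staining already answers your localization question.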